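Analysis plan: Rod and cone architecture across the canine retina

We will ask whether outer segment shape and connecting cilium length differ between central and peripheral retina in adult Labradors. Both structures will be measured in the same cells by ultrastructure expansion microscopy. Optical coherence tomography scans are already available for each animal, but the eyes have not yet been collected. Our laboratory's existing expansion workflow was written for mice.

**Preparation.** Eyecups will receive 3 hours in 4% paraformaldehyde followed by 24 hours in 2%, before any punches are cut. This choice matters most, because the 15-minute mouse fixation distorts dog outer segments and would compromise our shape measurements. Longer fixation is not expected to reduce expansion or displace ciliary proteins. We will use unfrozen 5 mm punches and retain SDS denaturation for 90 minutes at 95°C.

**Preservation.** Before comparing regions, we will inspect rhodopsin and cone arrestin labeling for breaks and swelling relative to unexpanded sections. Normal tubulin labeling will not qualify a sample, since cilia survive conditions that ruin outer segments.

**Scale.** We will separately report final divided by initial gel diameter, expecting about 4.2, and the connecting cilium's acetylated tubulin width divided by 201 nm, expecting about 3.8. Centrin should lie within the axoneme and CEP290 outside it.

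**Limitations.** The 201 nm reference assumes that dogs match mice. Support for this schedule is limited and rests on visual assessment, and the shortest sufficient fixation is unknown.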